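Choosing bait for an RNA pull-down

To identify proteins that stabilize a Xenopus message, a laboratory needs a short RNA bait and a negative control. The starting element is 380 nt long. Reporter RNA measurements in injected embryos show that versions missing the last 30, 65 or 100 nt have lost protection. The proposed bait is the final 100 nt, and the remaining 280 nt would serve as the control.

First test deeper truncations that remove the whole terminal structure. Locate that domain by prediction or probing, and place several endpoints 5–10 nt apart just past its inner edge. The existing constructs may all fail because a fragment of a dispensable domain interferes with an intact core. In that case, the proposed bait would lack the core and the negative control would contain it.

Calculate protection as (construct − no element)/(full length − no element), judging it against control scatter. Continue until further cuts, including removal of the next complete domain, stay inactive. The shortest reproducibly active construct defines the boundary, whatever longer ones do.

Map the other end, combine the trims, and verify protection through the original pathway. Use this active fragment as bait, with an inactive substitution mutant of equal length as the control. Include the full element too, since a tag changes the core's surroundings.

Recovery of this kind rests on little evidence, and its mechanism is unsettled. If deeper cuts never restore protection, keep the original 3′ end in the bait.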